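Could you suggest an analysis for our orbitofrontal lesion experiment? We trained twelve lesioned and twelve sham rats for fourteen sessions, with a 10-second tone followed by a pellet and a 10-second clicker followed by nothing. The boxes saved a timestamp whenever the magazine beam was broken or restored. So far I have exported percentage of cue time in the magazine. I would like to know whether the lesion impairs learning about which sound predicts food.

Go back to the timestamps first. Identically trained rats may discriminate by staying longer, visiting more often or arriving sooner, so time alone could make a successful learner look impaired.

1. For each trial, extract entries, percentage time and 10 seconds minus first-entry latency. Give inactive trials zeros, and fix a latency rule for rats already inside.
2. Pool each rat's trials across both sounds and all sessions, then z-score the three columns. Standardizing by cue or session would erase differences you need.
3. Fit a principal component analysis to each rat separately, without cue labels. This matters most, because it lets the weights follow that animal's style.
4. Score each trial on the first component (PC1), summing z-scores multiplied by loadings, with stronger approach positive.
5. Average by rat, cue and session, and test lesion × cue and lesion × cue × session in a mixed ANOVA.

Analyze and report the three raw measures too. A difference confined to them suggests altered style, while one persisting in PC1 better supports impaired discrimination. Evidence with lesions is slight, so check each rat's PC1 against its raw curves.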